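Counting pancreatic progenitors by their two identity markers, a hasty reader would call a well-stained stem cell culture ready to make insulin-producing cells. It may make very few. The marked cells can also express intestinal genes, possibly reflecting altered patterning, so protocols must be judged on final yield.

In Bacillus, nearly every spore may carry a plasmid's drug resistance while many lack the fluorescent coat it should provide. Nobody has established why, but the protein must also be made, mature and stay attached. Both counts are taken before the process has finished.

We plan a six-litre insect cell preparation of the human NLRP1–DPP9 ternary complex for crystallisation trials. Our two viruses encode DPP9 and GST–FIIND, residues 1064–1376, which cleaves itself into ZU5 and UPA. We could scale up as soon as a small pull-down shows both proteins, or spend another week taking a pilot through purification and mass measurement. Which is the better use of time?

The quicker route commits us on an intermediate result, which stays positive when a later requirement fails. The pull-down stands where the identity markers and drug resistance stood, and could approve six litres of the wrong material. Unlike those cases, this one has an identified missing ingredient that we can supply.

Cleaved FIIND can remain tightly folded together, releasing too little UPA. It still captures DPP9 and coelutes with it, but the weak pair separates during SEC–MALS. Results are mixed across labs, so run the pilot and check.

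1. Coinfect with and without a third virus encoding SUMO fused directly to UPA residue 1213.
2. Capture through GST, remove the tag, and exclude void and oligomer fractions on gel filtration.
3. Reinject at 0.5–1 mg/ml for SEC–MALS, fitting overlapping peaks separately.
4. Reject preparations showing only the 190–200 kDa DPP9 dimer, and scale up the one with a leading peak near 250–265 kDa.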